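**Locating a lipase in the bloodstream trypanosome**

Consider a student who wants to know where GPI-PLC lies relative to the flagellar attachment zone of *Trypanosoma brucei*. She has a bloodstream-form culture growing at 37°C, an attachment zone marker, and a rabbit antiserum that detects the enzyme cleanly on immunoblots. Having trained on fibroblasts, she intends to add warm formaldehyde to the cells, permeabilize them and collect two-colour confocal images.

Her plan is likely to leave the lipase invisible. These parasites are covered in variant surface glycoprotein (VSG), and warm fixation is thought to link its moving molecules into a roof over shorter proteins. Because the roof is made of protein, Triton cannot dissolve it. Fixation in the cold seems to preserve gaps wide enough for antibodies.

The cells must therefore be cooled first, and fixed afterwards.

1. Mix the culture with five volumes of ice-cold PBS (pH 7.5) supplemented with 40 mM sucrose and 10 mM glucose. Cells deprived of glucose can shed VSG.
2. Centrifuge at 4°C, wash once, and resuspend in cold buffer.
3. Combine 1:1 with ice-cold 6% paraformaldehyde and hold at 0°C for 10 minutes.
4. Wash twice, attach to poly-lysine, block for one hour in 5% BSA with 0.1 M methylamine, and stain at room temperature.

She should expect a patchy line along the flagellum, beside the attachment zone, that is absent from a null mutant. The explanation remains an inference from limited imaging, so other targets should be tried at both temperatures.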